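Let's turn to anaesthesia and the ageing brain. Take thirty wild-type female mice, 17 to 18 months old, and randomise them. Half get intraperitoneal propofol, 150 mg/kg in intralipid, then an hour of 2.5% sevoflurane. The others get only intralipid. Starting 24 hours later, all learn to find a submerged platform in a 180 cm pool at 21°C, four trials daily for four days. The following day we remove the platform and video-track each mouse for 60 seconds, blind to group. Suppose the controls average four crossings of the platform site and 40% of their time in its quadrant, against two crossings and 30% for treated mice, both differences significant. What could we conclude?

A probe trial measures memory through swimming, so the first consideration is whether treated mice might simply move less. Residual sedation or weakness would reduce crossings, but explaining a halving this way would require roughly half the distance swum. Propofol and sevoflurane wear off within hours, even allowing for age, and the probe comes five days after exposure. Some sluggishness on the first training day is possible, but so large a motor deficit at the probe is unlikely. Quadrant time also depends much less on speed: a slow mouse that knows the location still concentrates its search there. The fall from 40% to 30%, against a chance level of 25%, therefore points to a less accurate search. Speed and floating time can be confirmed from the existing tracks.

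Water at 21°C can chill old mice, and a large pool is demanding for them. However, both groups face the same conditions, and the controls show that the task is learnable. Cold would explain the difference only if anaesthesia had left a substantial thermoregulatory deficit lasting days, which nothing here suggests.

The anaesthetic combination is also deep, and could cause hypothermia or respiratory depression unless the mice are warmed and monitored. That bears on how the treatment harms performance, but it does not undermine the randomised comparison of the regimen with vehicle.

The reasonable conclusion is that propofol followed by sevoflurane impaired spatial learning or memory in these aged female mice during the following five days. Because exposure preceded training, the probe alone cannot separate poorer acquisition from poorer retention, although the training curves will help. The result applies to the combined regimen and does not identify the responsible drug or establish a permanent deficit.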